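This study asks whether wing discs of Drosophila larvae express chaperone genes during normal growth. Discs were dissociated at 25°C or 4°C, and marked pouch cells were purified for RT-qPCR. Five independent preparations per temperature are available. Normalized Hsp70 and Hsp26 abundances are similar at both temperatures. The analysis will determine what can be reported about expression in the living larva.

Existing measurements will be classified as unresolved in origin. Cold digestion can induce heat shock genes as well as a cold-specific program, so matching abundances may conceal a shared artifact. Because support is limited to one system, we will test both temperatures in replicate.

New preparations will receive 10 mM 4-thiouridine during a 30-minute, light-protected dissociation. Unlabeled preparations will establish background and guide dose adjustment if expression shifts. Intact larvae will be labeled equally long and homogenized, recognizing that injection may stress them and that their cell composition differs.

Since ordinary qPCR cannot distinguish new from old RNA, samples will be alkylated with iodoacetamide, quenched with DTT, and sequenced. We will require base quality of at least 20 and exclude sites with over 25% mismatches or fewer than ten reads. Genes will be flagged when T-to-C conversions per reference T sequenced reach five standard deviations above the across-gene mean.

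Strong labeling specific to dissociation will indicate induction, whereas strong labeling in intact larvae too may reflect rapid turnover. Absence of label will not prove prior expression.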